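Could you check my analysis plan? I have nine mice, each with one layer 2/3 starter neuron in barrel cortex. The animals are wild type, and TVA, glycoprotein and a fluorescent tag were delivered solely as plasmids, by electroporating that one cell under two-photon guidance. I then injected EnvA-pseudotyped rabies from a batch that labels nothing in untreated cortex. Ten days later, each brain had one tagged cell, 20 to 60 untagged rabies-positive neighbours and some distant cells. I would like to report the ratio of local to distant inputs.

Go ahead and use your counts as they are.

Local counts become misleading when a Cre-dependent helper virus is injected into the tissue. Many neurons then carry the TVA gene, and some express enough without Cre to admit rabies directly while remaining tag-negative. With a single starter, those cells can rival the real local inputs, so they have to be measured in no-Cre animals and subtracted.

In your mice, however, TVA arrived only by electroporation of one neuron. The neighbours never received a helper, so they have no TVA gene to leak. Your batch test covers the separate question of unpseudotyped particles. You need neither a no-Cre cohort nor a subtraction.

Apply the same anatomical boundary to every brain, exclude the starter, and count local cells (L) and distant cells (D). Report mean L/mean D, show each animal's counts, and bootstrap the nine animals for an approximate interval. Describe the result as a ratio of labelled inputs, because rabies reaches only a small and possibly biased fraction of a neuron's partners.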